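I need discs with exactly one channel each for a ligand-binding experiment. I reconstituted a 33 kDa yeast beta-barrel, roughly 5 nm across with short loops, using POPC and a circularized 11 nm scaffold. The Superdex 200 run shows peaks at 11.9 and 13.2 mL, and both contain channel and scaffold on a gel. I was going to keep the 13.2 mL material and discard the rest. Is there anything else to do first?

Save both pools separately, because your single channels may well be at 11.9 mL. One barrel leaves room for a wide, lipid-filled disc. A second adds 33 kDa but displaces roughly 45 kDa of lipid from a belt that cannot lengthen. The resulting compact particle can elute later, even where one-channel discs with a smaller scaffold run, so such a standard cannot settle this.

Treat 13.2 mL as the tentative two-channel pool. This order is not established for barrels generally, so count channels in cryo-EM class averages of each pool before measuring binding.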